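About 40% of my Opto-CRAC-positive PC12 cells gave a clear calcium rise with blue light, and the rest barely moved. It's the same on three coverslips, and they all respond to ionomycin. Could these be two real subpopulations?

They could be, since PC12 cultures are heterogeneous, but variable Opto-CRAC expression is likelier. Ionomycin bypasses Orai, so it only shows that the indicator works.

- Plot response and resting calcium against tag brightness in your existing data. Dim failures suggest too little construct, while bright ones with high baselines suggest dark activation. Bright failures with normal baselines might have too much construct for their Orai. Select the expression range that works, or test whether co-expressing Orai1 rescues the bright cells.
- Stimulate again with longer or stronger light. If more cells join in, you were near threshold.
- Apply 1 µM thapsigargin in calcium-free buffer, then restore 2 mM calcium. Weak entry in the nonresponders suggests limiting Orai1, which cotransfection should help.

I'd believe in two subpopulations if the same cells repeatedly failed at matched expression and saturating light, especially if subclones kept the difference.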